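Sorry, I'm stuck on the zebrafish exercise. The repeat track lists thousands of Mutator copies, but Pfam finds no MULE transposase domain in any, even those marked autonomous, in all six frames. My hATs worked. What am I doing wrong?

You're probably doing nothing wrong. Your hATs worked, so the method is sound, and my best bet is that the Mutator label is the problem. Repbase's zebrafish Mutator entries lack a recognisable MULE transposase, even those marked autonomous. Repeat tracks inherit names from the best matching library consensus, so a few wrong labels can produce thousands of apparent copies.

The quickest check is to count the copies by family name and fetch the consensus sequences from Dfam or Repbase, starting with the commonest. Read their notes, then run their translations through Pfam and the DNA through blastx against trusted transposon proteins. Exclude the entries you are testing, or they will match themselves.

If a consensus is only a few hundred bases long with no coding sequence, it is nonautonomous and has no domain to find. It stays unconfirmed unless its termini and target site duplications link it to a verified family. If it matches another superfamily, it is probably mislabelled. If it does encode a MULE transposase, your genomic copies are probably fragments or too decayed, so try the longest, least diverged ones. A Mutator blastx hit without a Pfam hit could mean a divergent or frameshifted domain, so check that the three catalytic residues (DDE) and surrounding blocks align with known MULEs.

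As a fallback, run tblastn with known animal MULE transposases against the whole genome, which bypasses the track entirely. If that is also empty, report Mutator as "none confirmed" and footnote the track's count, with the hATs as your positive control. This doesn't prove absence, since old elements can lose the domain.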